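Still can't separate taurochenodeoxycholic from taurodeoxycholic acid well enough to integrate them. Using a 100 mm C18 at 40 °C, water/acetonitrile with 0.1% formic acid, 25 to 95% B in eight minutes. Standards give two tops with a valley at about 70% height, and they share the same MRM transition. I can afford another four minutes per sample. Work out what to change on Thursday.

On Thursday, try methanol as B with a shallow gradient through the pair. Methanol often separates these isomers better than acetonitrile, and your present slope of nearly 9% per minute gives them little chance.

Keep the formic acid and 40 °C initially. Start with 50 to 60% B over one minute, 60 to 75% by eight minutes, then 95 to 98% until the end of your wash, leaving your usual equilibration within the extra four minutes. Methanol raises pressure considerably, so reduce flow if necessary. Inject each standard alone, then the mixture. Taurochenodeoxycholate normally elutes first. Once you have located them, flatten that region to about 1% per minute, aiming for a valley below 10%.

If they still overlap, try 30 °C, then replace the formic acid with 5 to 10 mM ammonium acetate, which often improves taurine conjugate peak shape. Recheck your other bile acids, since the pH change will move them. If you must keep acetonitrile, try 30 to 40% over eight minutes. The fallback is a 150 mm column with smaller particles or a different C18 chemistry.

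Inject only 2 to 5 µL in solvent no stronger than the starting mobile phase, as strong diluent alone can spoil the separation. Finish with a spiked matrix extract and widen the MRM windows while scouting.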